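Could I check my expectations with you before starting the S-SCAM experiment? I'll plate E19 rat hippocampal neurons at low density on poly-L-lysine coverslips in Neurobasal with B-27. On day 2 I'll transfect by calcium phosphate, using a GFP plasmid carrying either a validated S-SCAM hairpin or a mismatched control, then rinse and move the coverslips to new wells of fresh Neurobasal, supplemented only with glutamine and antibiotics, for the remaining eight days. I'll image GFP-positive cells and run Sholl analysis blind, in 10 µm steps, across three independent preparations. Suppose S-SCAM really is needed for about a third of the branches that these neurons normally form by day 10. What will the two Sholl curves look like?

Consider what your neurons experience on day 2. They have just endured calcium phosphate and a rinse, and then they lose both their conditioned medium and their B-27. Neurobasal with glutamine supplies nutrients, but lacks the insulin, transferrin, albumin and antioxidants that the supplement provided. Over the following hours, survival signalling falls and oxidative damage builds. Over the next few days, neurites stall and bead, and cells die.

Could they support one another? Dense cultures or a glial feeder layer sometimes can, but yours are young, sparse and in fresh wells for eight days. I would expect most to be dead by day 10, whichever hairpin they carry. Any survivors would be a selected, stunted population, and controls that never build their normal branches cannot reveal the third that depends on S-SCAM.

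You will most likely have too few healthy GFP-positive cells for meaningful curves, or two low, short, largely overlapping curves that fall to zero near the soma. That would say nothing against a role for S-SCAM. Return the coverslips to their saved conditioned medium, or keep B-27 in the replacement throughout. Then you could expect the knockdown curve to lie below the control, by roughly a third across the branching region if knockdown is effective.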